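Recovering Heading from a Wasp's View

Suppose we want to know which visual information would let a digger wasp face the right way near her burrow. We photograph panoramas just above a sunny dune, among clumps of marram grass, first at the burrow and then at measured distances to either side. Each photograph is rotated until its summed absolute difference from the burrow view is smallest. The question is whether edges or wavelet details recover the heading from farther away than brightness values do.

Begin by setting the sky to zero in both the stored and the displaced greyscale images, leaving all other intensities alone. Choose the threshold from the histogram, confirm that it spares sunlit sand, and check that zeroing lowers the contrast between sky and terrain. These images are the main baseline, with raw greyscale reported beside them.

Raw greyscale is too easy to beat. Large differences between sky and grass probably dominate its sum, so it aligns nearby silhouettes, which shift most as the camera moves. Edges and wavelet details discard uniform sky automatically. Given the same advantage, pixels at 1°/px can rise from about last place to equal edges and pass wavelets.

Compare all encodings at 0.5, 1, 2 and 4°/px, finding the displacement at which 10% of locations have errors above 22.5°. Credit an encoding only if it outlasts the sky-adjusted pixels. Look for a wavelet advantage at the finest resolution, where distant, stable vegetation yields strong coefficients that smoothing would erase. These expectations rest on limited simulation evidence, so measure the order for the dune itself.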